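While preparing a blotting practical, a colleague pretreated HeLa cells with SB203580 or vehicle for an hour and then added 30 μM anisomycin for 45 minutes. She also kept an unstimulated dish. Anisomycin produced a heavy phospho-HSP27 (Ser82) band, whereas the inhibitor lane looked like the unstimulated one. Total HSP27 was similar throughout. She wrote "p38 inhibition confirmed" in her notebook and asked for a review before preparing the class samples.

Her conclusion stands. The time to distrust phospho-HSP27 is when it lingers despite treatment, as it can in Rothmund–Thomson fibroblasts kept continuously in SB203580. There, one looks for disappearance of the upper, activated band on a total MK2 blot, because other kinases may be maintaining HSP27 phosphorylation.

She used a brief stimulation in HeLa cells, and the drug prevented the induced signal, leaving nothing unexplained. An MK2 blot would not change the decision. She should normalize phospho-HSP27 to total HSP27 and prepare the class samples with the same conditions.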